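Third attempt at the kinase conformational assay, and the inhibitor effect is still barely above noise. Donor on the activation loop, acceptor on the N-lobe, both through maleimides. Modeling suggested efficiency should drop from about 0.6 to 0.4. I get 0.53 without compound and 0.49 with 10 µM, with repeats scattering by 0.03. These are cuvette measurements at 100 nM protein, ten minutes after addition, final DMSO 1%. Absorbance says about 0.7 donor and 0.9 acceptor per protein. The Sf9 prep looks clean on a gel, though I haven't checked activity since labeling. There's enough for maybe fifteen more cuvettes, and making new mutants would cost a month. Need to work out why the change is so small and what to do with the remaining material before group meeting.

My best bet is that mixed labeling is diluting a real change. Unless you directed each maleimide to its site, your numbers predict that only about 45% of donors have an acceptor partner, shrinking a 0.20 drop to about 0.09. Labeled native cysteines would blur it further. Random labeling should also lower a donor-quenching efficiency well below 0.53, so check how yours was calculated and corrected.

Next, some protein may be unable to switch, because activation loop labeling impaired it or Sf9 phosphorylation favors another state. Incomplete binding comes third, since some type II inhibitors need much longer than ten minutes. Finally, the model may simply overestimate the movement.

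Before using more cuvettes, spend one cuvette's worth on activity and its inhibition, against unlabeled protein if available. Send some for intact mass if quantity allows, to see dye combinations and phosphorylation. If labeling killed activity, test binding by thermal shift or a tracer before continuing.

Then measure each cuvette before and after addition, which should remove much of that 0.03 scatter. Use three for inhibitor and three for matched DMSO, recording full spectra out to an hour at fixed temperature. Directly excite the acceptor each time to normalize for protein loss, and check compound alone for absorbance and fluorescence. Use two for cumulative titrations to about 30 µM, solubility permitting, and two for a reference inhibitor known to move this loop. Phosphatase-treat two more and keep the rest.

Continued drift means slow binding, so incubate longer. A larger shift after phosphatase implicates phosphorylation, while a large reference response suggests your compound favors a different conformation. If everything plateaus at a small shift, take the reserve to single-molecule FRET with alternating excitation, which needs very little and excludes donor-only molecules. Donor lifetimes are the next best option.

I wouldn't make new mutants yet. For group meeting, present 0.04 as unresolved, alongside the labeling calculation and paired measurements.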